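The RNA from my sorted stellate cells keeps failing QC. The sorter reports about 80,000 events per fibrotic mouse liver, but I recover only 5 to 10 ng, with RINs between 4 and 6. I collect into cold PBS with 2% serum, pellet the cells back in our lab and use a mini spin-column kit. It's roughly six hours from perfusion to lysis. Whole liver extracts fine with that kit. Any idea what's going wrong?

Most likely, the cells are deteriorating during the long wait and then being lost in the spin. Sort straight into 750 µL TRIzol LS, top the sample volume up to 250 µL, mix and freeze on dry ice. Keep cells cold after digestion and aim for under four hours.

Mini columns also lose small samples, so use a micro column with DNase and elute in 14 µL. Check on a Pico chip, since RIN is unreliable at low concentrations.

Your events may also include debris or dying cells. Use a viability dye, a 100 µm nozzle and a microscope count after sorting. If you feed a choline-deficient, high-fat diet, expect fragile, droplet-rich cells. Opaque, diffusely fluorescent ones are probably damaged, so if you see many, try excluding the highest side scatter.

Next time, split one sort between direct lysis and your current method. If both fail, test presort cells, where poor RNA points to overdigestion.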